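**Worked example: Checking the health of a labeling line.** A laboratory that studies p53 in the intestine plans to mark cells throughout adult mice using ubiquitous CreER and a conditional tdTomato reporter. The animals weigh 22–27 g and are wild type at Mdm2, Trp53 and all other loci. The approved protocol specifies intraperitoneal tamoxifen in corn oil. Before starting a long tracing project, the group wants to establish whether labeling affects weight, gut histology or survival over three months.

The only thing being switched on in these mice is a fluorescent protein. Injection route becomes a concern when the induced allele heightens stress responses, as E3-dead MDM2 does by letting p53 accumulate. In such animals, tamoxifen in oil delivered into the abdomen can injure the gut in mutants alone, and a subcutaneous comparison is needed before any claim of lethality. A standard reporter leaves p53 regulation intact. The group should therefore use its intraperitoneal protocol and rely on identically treated controls.

1. Assign reporter mice and Cre-positive littermates without the reporter to receive tamoxifen. Add injected Cre-negative littermates to reveal effects of Cre activity, and oil-only reporter mice to measure background labeling. Balance the groups for age and sex.
2. Record starting weights and define humane endpoints.
3. Calculate each volume as dose divided by concentration. If the protocol calls for 2 mg from a 20 mg/mL stock, inject 100 µL intraperitoneally. Keep the schedule the same for all groups.
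4. Weigh daily during dosing and the following week, then weekly. Tamoxifen itself may cause a small, temporary dip.
5. Collect tissues from a subset about a week after the last dose. Confirm labeling by fluorescence and score gut sections blind to group.
6. Follow the remainder to three months, then repeat the labeling and histology checks. Record hernias in treated males separately, because these can occur regardless of genotype.
7. Compare weight trajectories, histology scores and survival among groups.

The results can be read in the ordinary way. A change shared by all tamoxifen-treated groups points to the treatment, while one confined to induced Cre-positive groups points to Cre activity. If well-labeled mice fare as well as their controls, the tracing project can proceed with the same injections.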